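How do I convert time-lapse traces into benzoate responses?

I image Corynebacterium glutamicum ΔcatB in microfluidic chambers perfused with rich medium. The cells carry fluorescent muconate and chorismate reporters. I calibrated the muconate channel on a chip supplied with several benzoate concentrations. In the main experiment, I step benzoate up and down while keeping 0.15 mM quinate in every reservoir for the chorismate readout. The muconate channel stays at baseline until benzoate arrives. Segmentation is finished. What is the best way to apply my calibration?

First find out whether that calibration holds with quinate present. In this background, quinate can amplify the response to benzoate even though it cannot become muconate, and roughly 0.1 mM can be enough. Your flat baseline shows only that quinate gives no signal alone. A benzoate-only curve could therefore make the cells appear to have received more benzoate than they did.

1. Titrate both precursors on the chip using the final strain. Select unsaturated doses and monitor elongation, since benzoate above about 1 mM can depress growth and signal.
2. Most importantly, supply separate chambers with plain medium, benzoate, quinate, or both. Use isolated feed lines, because switching one chamber through the conditions carries fluorescent protein forward. Image both channels at matched times and exposures.
3. Use mean per-cell muconate fluorescence to calculate E = (F_both − F_quinate)/(F_benzoate − F_plain). A value of 1 means independence, and I would expect a higher one. Estimate uncertainty from independent cultures, since neighboring cells are not biological replicates.
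4. Reduce quinate stepwise at fixed benzoate to see where any enhancement fades.
5. Repeat in cells carrying only the muconate reporter. The effect should persist, as it does not require the chorismate sensor.
6. Delete qsuB and run the four feeds again. QsuB directs quinate carbon into protocatechuate, and removing it should bring E close to 1. Whether the link is regulatory or a metabolic benefit is unsettled.
7. Recalibrate both channels in the mutant. Expect a similar benzoate-only response but a stronger chorismate response to quinate.
8. Measure muconate in effluent or matched cultures by LC-MS before equating brightness with production.

Support for this interaction is limited to fluorescence in rich medium, and perfusion may change its size, so do not borrow a correction factor. For your existing movies, build a new benzoate calibration in the original strain with 0.15 mM quinate throughout.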